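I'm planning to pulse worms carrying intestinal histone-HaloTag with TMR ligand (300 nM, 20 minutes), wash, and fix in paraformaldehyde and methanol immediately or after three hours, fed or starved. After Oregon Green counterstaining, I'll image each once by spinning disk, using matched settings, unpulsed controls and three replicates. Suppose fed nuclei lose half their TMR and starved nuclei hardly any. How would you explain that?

I'd read that as feeding-dependent turnover of the tagged histone. Fed intestinal nuclei remove the labelled pool with a half-life of roughly three hours, assuming simple exponential loss, while starved nuclei hold on to it.

The ligand binds HaloTag covalently, so the TMR marks protein present during the pulse and stays with it. Could the dye just be fading? For bleaching to explain this, fed samples would need much more light exposure than the others, yet each worm is fixed and imaged once at matched settings. Starved worms also carry the same dye for the same three hours and keep their signal, which argues against chemical instability. Washing and methanol remove free ligand, and the unpulsed worms account for gut autofluorescence.

So the loss reflects old protein leaving the nuclei, most likely to be degraded. If your Oregon Green is the HaloTag ligand, it will fill unoccupied tags, and I'd expect more green relative to TMR in fed nuclei as new histone replaces the old.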